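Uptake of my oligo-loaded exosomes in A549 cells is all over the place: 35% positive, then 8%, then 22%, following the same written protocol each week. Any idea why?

The likeliest reason is that the cells get a different amount of oligo each week. Loading and cleanup recovery both vary, so dosing by starting protein or volume can hide severalfold differences. Measure fluorescence and particle count in each final prep, then dose by recovered oligo. Keep vesicle age and freeze-thaw history consistent too. If you ultracentrifuge just tens of micrograms after loading, that spin can lose most of the prep. Provided your oligo enters cells poorly by itself and the loading mixture is cell-compatible, try adding it unwashed and subtracting the signal from the same total oligo without exosomes.

Next I'd suspect the cells, because uptake changes with confluence and serum. Seed a counted number 24 hours ahead, treat at about 70% confluence, and stick to one serum lot and a narrow passage range. Test for mycoplasma if you haven't recently.

The readout may also exaggerate things. When a dim population straddles the gate, a small shift can turn 8% into 35%. Check this first by overlaying your existing histograms and comparing median fluorescence relative to each day's untreated cells. If those ratios are similar, the gate is largely responsible.

To separate the causes, freeze one large loaded batch in single-use aliquots at −80 °C and run one beside each week's fresh prep, with fixed cytometer settings and triplicate wells. If the reference holds steady, the prep is varying. If both move together, it's the cells or cytometer, and calibration beads will tell you which. Include a mock prep without exosomes as well, since variable carryover of free or aggregated oligo can pass for uptake.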